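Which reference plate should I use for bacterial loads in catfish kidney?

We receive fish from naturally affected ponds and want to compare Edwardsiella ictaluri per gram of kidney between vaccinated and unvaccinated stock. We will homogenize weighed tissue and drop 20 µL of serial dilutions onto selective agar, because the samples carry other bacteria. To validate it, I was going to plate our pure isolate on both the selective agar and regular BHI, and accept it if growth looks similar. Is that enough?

Best answer: No, your reference should be BHI containing 100 U/mL bovine liver catalase, and your selective plates should contain it too.

Without the enzyme, E. ictaluri may grow as patches with no countable colonies. Your two media could therefore look alike simply because both lose isolated cells. The working explanation is that autoclaving or light generates peroxide, which cells withstand only in groups. Catalase-positive contaminants might also protect nearby cells, making apparent loads depend on what else each fish carries.

Start by autoclaving the agar bases and cooling them to 45–50 °C to protect the enzyme. Stir in freshly prepared, filter-sterilized catalase gently. Each litre needs 100,000 units, so a lot rated at 5,000 U/mg calls for 20 mg. Pour without delay and keep the plates in a dark refrigerator.

Next, run a tenfold series of your isolate on regular BHI, BHI with catalase, and selective agar with catalase. Selective recovery is the count on the third divided by the count on the second. The first tells you whether supplementation matters for your isolate. That is worth knowing, because support comes from one strain, with no comparison of doses, and the size of the loss is unknown. If both BHI plates yield the same number of clean colonies, catalase is optional in that medium.

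Look for roughly tenfold fewer colonies at each step. A patch followed by an empty spot suggests that single cells are failing. If you see that despite supplementation, test whether your catalase still fizzes in hydrogen peroxide and prepare a new batch. Also plate the common contaminants alone to make sure they are suppressed or recognizable.

Then plate both groups of fish on the same batch, with at least three independent samples per group. Grow them at 30 °C and inspect the next morning and at 48 hours, using a time when numbers have stopped rising. Score only distinct colonies. CFU/g equals mean colonies per drop times the dilution factor, divided by 0.02 mL, times the homogenate volume in millilitres, divided by the tissue mass in grams.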